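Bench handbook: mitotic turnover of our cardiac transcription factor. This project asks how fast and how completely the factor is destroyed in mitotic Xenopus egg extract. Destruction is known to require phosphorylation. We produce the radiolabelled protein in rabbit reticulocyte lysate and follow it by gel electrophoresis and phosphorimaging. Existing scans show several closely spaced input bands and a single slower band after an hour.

Several bands in the input suggest that the lysate has already phosphorylated the factor. This can speed its conversion to a hyperphosphorylated form that escapes destruction, making direct addition understate the degradable fraction. The effect is known from only one protein, so test it as follows.

1. During translation, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5, so they are ready immediately.
2. Divide the translation into untreated, phosphatase and mock portions. This comparison is what reveals the bias.
3. Incubate the phosphatase portion with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating until the protein collapses to its fastest band. Soluble enzyme would contaminate the extract. Give the mock plain beads to control for warming and adsorption.
4. Desalt every portion to remove beads and free methionine. Lysate kinases remain, so keep the lysate fraction constant.
5. Add 2 µL of each, with similar radioactivity, to 18 µL of one extract at 25°C. Withdraw 2 µL samples from zero to 60 minutes. Interphase and proteasome-inhibited controls establish what causes the loss.
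6. Run the inputs side by side. Treat immunoprecipitated protein with lambda phosphatase to confirm that shifts reflect phosphorylation.
7. Divide the sum of all forms by that sum at time zero, so shifting is not scored as loss. Compare rates and final levels. Keep the treatment if it delays the top band and makes degradation more complete. Omit it if the preparations agree.
8. To test protection, generate the top band in extract with 1 µM microcystin, then dilute tenfold into fresh extract with or without microcystin. A reversibly protected form persists with inhibitor but shifts down and is degraded without it.
9. Repeat across extracts with one lysate lot, since both vary. Standardise calcium and EGTA, because even calcium too low to trigger cyclin B destruction can accelerate substrate loss.

Do not apply this treatment by default in fractionated ligase assays, which may lack the kinases to restore essential phosphates.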